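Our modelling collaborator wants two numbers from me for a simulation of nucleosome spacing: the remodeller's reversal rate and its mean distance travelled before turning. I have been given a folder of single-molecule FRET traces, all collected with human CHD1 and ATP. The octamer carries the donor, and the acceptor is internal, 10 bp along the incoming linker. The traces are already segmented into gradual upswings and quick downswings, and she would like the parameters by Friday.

Dividing the number of downswings by the observation time would be easy, but it assumes that each is a natural turn. The incoming acceptor may obstruct sliding and make the DNA slip back. My run length would then reflect where we put the dye, and every simulated spacing would inherit that error. Binding alone can also produce roughly half an upswing, with resets about as common, and this folder cannot separate that out.

Here is what I need before I supply numbers.

1. Above all, I need a native gel comparing sliding of this exact substrate with unlabelled and exit-labelled equivalents, with linkers and reactions matched. I will check product positions and calculate the shifted fraction as product intensity over total nucleosome intensity.

2. I need traces from bare nucleosomes, enzyme without nucleotide, and enzyme with a non-hydrolysable analogue to set against the ATP data. Within a single octamer labelling class, and with blinking and bleaching removed, I will ascribe only extra peak height or extra resets to hydrolysis.

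3. I will revisit the downswings. Recurrent, abrupt returns to baseline lean towards backsliding and away from travel past the donor.

4. If labelling reduces sliding, I will withhold both parameters. The data would support inward DNA movement with possibly label-induced failures. Productive steps would have to come from an exit-labelled substrate that keeps a long entry linker.

5. I will ask whether a different dye or attachment alters sliding and resets in tandem. A more distant dye would not be enough, because blockage and continued movement both give a similar peak later.

Obstruction rests on little evidence and is not seen consistently across labs, which is why I must test our material. With unimpaired sliding and strictly ATP-dependent resets, reversal becomes a fair candidate, alongside passage beyond the donor. If Friday comes first, I will explain that both dye interference and binding remain unexcluded.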